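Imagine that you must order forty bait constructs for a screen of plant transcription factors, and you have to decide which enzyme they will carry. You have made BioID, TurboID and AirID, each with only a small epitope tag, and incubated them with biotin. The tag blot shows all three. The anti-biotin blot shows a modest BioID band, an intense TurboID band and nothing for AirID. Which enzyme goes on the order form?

You cannot choose yet, because this blot measures how well each enzyme labels itself, and your screen depends on how well it labels neighbours. TurboID was evolved by selection for self-labelling, so naturally it shines. Unfused AirID gives no detectable band even when it is active. Cross it off now and you may discard a perfectly good candidate.

So run a pilot. Fuse each enzyme to one transcription factor whose partner you know, confirm expression, and mix each fusion with that partner for an hour at 26 °C. Add 500 nM biotin. Start with one hour of labelling for TurboID, three for AirID and sixteen for BioID. Alongside, run each free enzyme with the partner, each fusion with a non-interacting protein, and a no-template reaction.

Now read the blot at the partner's size. The AirID fusion may light up too, perhaps on the bait, but that is not what you are scoring. Order the enzyme that labels the partner clearly, in a practical time, while its controls stay near background.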